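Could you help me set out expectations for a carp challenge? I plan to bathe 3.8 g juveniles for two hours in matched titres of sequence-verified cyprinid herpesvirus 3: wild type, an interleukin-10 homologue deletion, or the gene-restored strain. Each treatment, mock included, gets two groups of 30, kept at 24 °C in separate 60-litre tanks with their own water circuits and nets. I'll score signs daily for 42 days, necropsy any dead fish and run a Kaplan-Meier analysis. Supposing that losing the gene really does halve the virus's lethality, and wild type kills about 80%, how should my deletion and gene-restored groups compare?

Halving an 80% lethality gives 40%, while restoring the gene should return the virus to wild-type behaviour. The question is whether anything in the challenge would obscure that difference.

One possibility is that wild-type virus reaches the deletion groups through a mix-up or transfer between tanks. This virus spreads readily in water, so early contamination could push their mortality towards 80%. However, erasing the difference would require substantial exposure in both deletion tanks. The stocks are sequence-verified, the water circuits and nets are separate, and mock groups provide a check on general spread. That makes it unlikely, and PCR across the deletion site in necropsy samples could resolve any surprising tank.

A second possibility is that shedding within each tank adds to the bath dose, or that the mutant merely kills more slowly. Secondary exposure involves the same strain and is part of the challenge in every group. At a permissive 24 °C, acute deaths usually occur within roughly the first three weeks, so 42 days leaves ample room for delayed ones.

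The deletion groups should therefore lose about 40%, or 12 fish per tank and 24 of 60 overall. The gene-restored groups should resemble wild type at about 80%, or 24 per tank and 48 of 60, with individual tanks varying by a few fish. Their Kaplan-Meier curves should level off near 60% and 20% survival respectively, with mocks near 100%. That pattern would support attributing the attenuation to the deletion.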